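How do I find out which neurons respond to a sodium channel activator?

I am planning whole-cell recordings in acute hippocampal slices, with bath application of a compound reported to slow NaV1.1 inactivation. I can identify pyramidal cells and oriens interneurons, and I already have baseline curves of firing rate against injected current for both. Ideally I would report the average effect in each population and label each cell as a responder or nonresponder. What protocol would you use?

Make synaptically evoked spike probability your main measurement. Your firing curves can stay unchanged in responsive cells, probably because somatic injection skips the dendritic amplification that synaptic input receives. An input that succeeds half the time is sensitive to shifts of just a few millivolts.

1. Record in current clamp near −60 mV, with no more than 50 pA of holding current. Leave out synaptic blockers.
2. Stimulate the Schaffer collaterals. They excite pyramidal cells directly and oriens interneurons through those cells. Alveus stimulation skips the relay.
3. For each cell, find an intensity giving four to six spikes from ten shocks at 1 Hz.
4. Add the compound and repeat without changing the intensity. This probability change is your main result.
5. Now retune to 50% firing and divide the new intensity by the original. A ratio below one means greater excitability.
6. Compare thresholds at matched probability, using the voltage where dV/dt reaches 10 mV/ms. Cross-check with 10 ms somatic pulses at rheobase.

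With an Hm1a-like drug, expect probability to rise in both populations in wild-type tissue. Intact inhibition does not make pyramidal cells a negative control. Run time-matched vehicle recordings, and track the fiber volley and field EPSP slope in case the input changes.

Ten trials are enough for group averages but too few for labeling cells. With n independent trials per condition and probabilities p1 before and p2 after, the standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n]. That is about 0.22 for ten trials and 0.10 for fifty. You could collect fifty and require a change beyond both two standard errors and your vehicle range, although this rule is unvalidated.

The approach rests on Hm1a in juvenile mouse CA1, so include 50 nM Hm1a as a reference. Do not read response size as NaV1.1 abundance.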